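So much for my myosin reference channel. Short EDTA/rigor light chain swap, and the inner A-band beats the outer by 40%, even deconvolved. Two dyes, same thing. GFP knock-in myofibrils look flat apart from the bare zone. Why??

Most likely your swap is reporting thin filament overlap. In rigor, a partial exchange tends to favor the heads near the middle, probably because incoming light chain reaches them more easily than those in the crowded overlap lattice. The knock-in is labeled during assembly, so it looks flat. That and the two dyes argue against optics or dye chemistry.

This bias doesn't appear in every preparation, so check yours. Exchange at two sarcomere lengths, say 2.4 and 3.0 µm, then relax and image at the same length. If overlap is responsible, the bright zone should be about 0.6 µm wider in the stretched sample. For loose myofibrils still in rigor, just add phalloidin and see whether the bright zone matches the actin gap. If its width ignores overlap, consider C-zone effects and compare with MyBP-C staining.

For flatter labeling, try exchanging in relaxing solution, accepting that magnesium slows the swap and detaching heads may not relieve the crowding. Alternatively, push the EDTA exchange further, with about 0.5 to 1 mg/mL light chain for 30 to 40 minutes at 30 °C. Restore magnesium afterward, and replenish troponin C if function matters, since EDTA strips it. Recheck the profile either way.

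For a dependable myosin reference, I'd use the knock-in or a heavy chain antibody. Your existing channel still locates A-band centers, but don't normalize intensities to it.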